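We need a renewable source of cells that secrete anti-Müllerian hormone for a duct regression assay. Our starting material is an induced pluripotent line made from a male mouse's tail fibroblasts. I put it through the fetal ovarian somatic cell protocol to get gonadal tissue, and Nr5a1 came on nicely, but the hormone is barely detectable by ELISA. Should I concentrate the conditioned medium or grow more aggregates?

Change the cells' fate before scaling up, as you are probably making ovarian-like cells that express little Amh. Switch on day 4 to medium containing 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, ideally with 10% KnockOut Serum Replacement. IWR1 blocks WNT signaling, which is enough to produce Sertoli-like cells by roughly day 8. Don't drop BMP4 on account of its pro-ovarian action in embryos, because they develop with it present. This approach comes from embryonic stem cells, so verify it in your reprogrammed line by running the ELISA with and without IWR1.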